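A normal-sized band on a DNA blot can come from an unwanted duplicate gene, I read today. Nobody notices, because the mouse's untargeted chromosome gives that band anyway. Sequencing is fooled for the same reason, so both report clean replacement.

I also read about fluorescent reporters that keep a piece of the protein they replace. An antibody meant to verify the reporter can bind that piece, guaranteeing overlap. In neither example could the confirming test have been expected to disagree.

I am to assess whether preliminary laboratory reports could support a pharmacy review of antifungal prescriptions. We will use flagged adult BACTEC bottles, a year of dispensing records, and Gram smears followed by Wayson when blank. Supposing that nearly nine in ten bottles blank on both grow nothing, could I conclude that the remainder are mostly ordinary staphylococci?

My confirmation also reuses a vulnerable step, so anything missed at that step can evade both checks. Gram stands for the blot and Wayson for the sequencing, with the drop of broth as their common limitation. I would be overlooking fungi in the very patients whose antifungals are under review.

The remainder does not mirror ordinary positives. On single-centre evidence, about half is yeast, usually Candida albicans, possibly because clumped or scanty cells go unsampled. I will link original readings to final cultures and calculate, per group, how often Wayson rescues a Gram miss and how often both fail. Pharmacy must hear that two negative smears do not exclude candidemia.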